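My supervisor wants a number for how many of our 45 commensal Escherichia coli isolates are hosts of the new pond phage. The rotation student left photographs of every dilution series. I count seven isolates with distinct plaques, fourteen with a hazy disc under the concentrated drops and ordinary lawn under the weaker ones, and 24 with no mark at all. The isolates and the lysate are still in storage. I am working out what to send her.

For now I can only say that seven are confirmed and fourteen are undetermined. Answering "seven of 45" would assume that a phage always makes plaques where it reproduces, yet it can release progeny without spreading far enough through agar to be seen. Answering 21 would ignore haze from lysis from without, abortive infection or substances in the lysate.

What separates these cases is whether the titre goes up. I will grow the fourteen to exponential phase, add roughly one phage per ten cells, and shake them for 24 hours at 37 °C. Samples from the beginning and end, cleared of cells, get titrated on the propagation strain. My controls will be phage without cells, each isolate without phage, and an infection of the propagation strain.

After two independent experiments in duplicate, I will add any isolate whose log10(final/starting titre) consistently exceeds assay error and any drift without cells, noting that broth identified it. The others will be listed as showing no amplification under these conditions. I cannot predict the total from the photographs.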